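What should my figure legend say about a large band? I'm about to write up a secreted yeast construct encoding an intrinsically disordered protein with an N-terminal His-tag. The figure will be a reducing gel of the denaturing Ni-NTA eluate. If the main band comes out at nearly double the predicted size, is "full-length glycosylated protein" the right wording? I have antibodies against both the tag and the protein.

Use that wording only with evidence for both ends and for the sugar. In proteins of this kind, O-linked mannose can push a fragment above the intact calculated mass, and tagless fragments can copurify on Ni-NTA even in 6 M guanidine. How widely this occurs is unknown, so test your own band.

1. Run reduced eluate on anti-tag and anti-target blots beside a similar amount of tagged control. Target without tag means you should suspect truncation and sequence the band. If both signals appear, the C-terminus remains to be verified.

2. Concentrate some eluate and stain a gel of it. This can expose small pieces, tagged ones included, that blots of unconcentrated medium miss.

3. Transfer to 0.2 µm PVDF for one hour at 100 V in 10 mM CAPS, pH 11, containing 10% ethanol. Get N-terminal sequences for the major bands, including the highest, and be ready for mixed starts.

4. For each start, count the residues to the end of the construct and multiply by roughly 110 Da. That is a ceiling on the polypeptide mass.

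5. Probe the far end, for example with a second construct tagged at the C-terminus. The expected start and a C-terminal tag signal in the same band cover both ends.

6. Look for sugar with PAS staining, and digest about 2 µg of protein with 0.45 units of jack bean α-mannosidase for 18 hours at 37 °C. Run untreated and enzyme-only lanes. A downshift supports mannosylation, but don't size the chain from the digest, which can remain smeared.

7. If you find fragments, repeat the purification with protease inhibitors. An unchanged pattern suggests cleavage before purification. If you then knock out a protease, sequence again, because similar bands can conceal a different cut.

If the figure is due before you can do this, give the band's apparent mass in the legend and leave its length unassigned.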